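A layer-specific Cre line can label a different layer, with different targets, outside the cortical area where it was characterized. If you trust a line's reputation, you risk manipulating the wrong pathway or discarding a good injection.

This happens with Cre-dependent AAV in adult mouse medial prefrontal cortex (mPFC). Ntsr1-Cre, the standard layer 6 corticothalamic line, labels only layer 6 in primary motor cortex. In mPFC, results differ between labs. One pattern, seen with founder line GN220, is no layer 6 labeling and relatively few layer 5a cells, which densely innervate the nucleus accumbens. The other, seen with a line listed as GN209, is mainly layer 6 cells with dense mediodorsal thalamic axons, plus scattered layer 5 cells.

One possible explanation for the layer 5a labeling is that the same gene marks different cell classes in higher-order cortex. Another is that the transgene does not faithfully follow the gene.

1. Confirm which founder line you have. Whether founder line explains the disagreement is uncertain, so check your own animals either way.
2. Inject a Cre-dependent reporter across the deep mPFC layers of two or three mice. Include motor cortex injections, where a normal pattern argues against a faulty line or virus.
3. Immunostain the reporter, because native fluorescence misses thin axons and some cell bodies. Counterstain with calbindin for layer 2/3, Ctip2 for layers 5b and 6, and FoxP2 for layer 6. Layer 5a lies between the calbindin and Ctip2 bands.
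4. Count labeled cells inside and above layer 6, and image both accumbens and mediodorsal thalamus. Repeat injections that label fewer than about 100 cells before calling a projection absent.

Smaller shifts occur in other lines. Rbp4-Cre labels only layer 5 in motor cortex but adds some layer 2/3 cells in mPFC, whereas Calb1-Cre labels mainly layer 2/3 in both. FoxP2-Cre labels mainly layer 6 in mPFC, but expect some layer 5 cells too, and axons in the ventral tegmental area as well as thalamus. For other lines, other association areas or reporter crosses, assume neither the textbook pattern nor these shifts, and map layers and targets first.

If layer 6 cells and thalamic axons dominate in your Ntsr1-Cre mice, proceed with them as a mainly corticothalamic line. If layer 5 cells and accumbens axons dominate, switch to FoxP2-Cre for layer 6 and validate it the same way.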